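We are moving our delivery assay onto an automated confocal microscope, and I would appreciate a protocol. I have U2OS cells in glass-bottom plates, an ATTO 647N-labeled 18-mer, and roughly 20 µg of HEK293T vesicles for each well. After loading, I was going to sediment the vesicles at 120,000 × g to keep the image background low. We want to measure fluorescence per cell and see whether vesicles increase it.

Lower the background by washing the cells at the end, and omit the sedimentation. A single ultracentrifugation of such a small load can discard nearly all the vesicle-associated dye, leaving you with clean images and a false negative. Free oligo can be accounted for with a matched well.

1. Combine 20 µg of vesicles with 1 nmol of oligo in 20 µL of Opti-MEM. Prepare a second tube with the same oligo and liquid but no vesicles.
2. Snap-freeze both in liquid nitrogen, keep them at −80 °C for 10 minutes, thaw at 25 °C, and shake for 10 minutes at 700 rpm. Complete three cycles.
3. Empty each tube directly into its own well of about 100,000 cells, making up to 250 µL with medium containing vesicle-depleted serum. Both wells now hold 4 µM oligo. This match is essential, as most of the oligo probably remains outside the vesicles.
4. Set up replicates, untreated wells, and a lipofection positive control.
5. Incubate for four hours, then wash all wells identically.
6. Image with fixed settings that avoid saturation. Outline cells using a separate channel so that dye on the glass is excluded as far as possible.
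7. Subtract the mean per-cell intensity in oligo-only wells from that in vesicle wells. Give the percentage of positive cells as well, and titrate the vesicles if the difference is slight.
8. Confirm loading by binding a parallel prep to 4 µm aldehyde/sulfate latex beads and washing at low speed. Beads given only oligo should stay dark.

Bright spots may be surface-bound or endosomal, so do not call them cytosolic delivery. If free oligo alone lights up the cells strongly, scale up and purify. The recovery problem is not broadly documented, so judge any cleanup by bead fluorescence before and after it.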